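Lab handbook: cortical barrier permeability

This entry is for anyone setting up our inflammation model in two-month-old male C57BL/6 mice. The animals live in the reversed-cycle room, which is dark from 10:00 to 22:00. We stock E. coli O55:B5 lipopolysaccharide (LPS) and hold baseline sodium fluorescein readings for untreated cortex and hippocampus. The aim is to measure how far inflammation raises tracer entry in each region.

Use two doses of 2 mg/kg, a day apart. Do not substitute one large injection: 3 mg/kg may barely shift the signal, and 5 mg/kg risks killing animals. The repeated lower dose should give dependable leak with almost no losses.

1. Start with a small cohort and confirm survival and separation from time-matched controls. LPS potency varies, the dosing evidence is slim, and experience elsewhere is mixed.
2. Maintain the light cycle, because constant darkness suppresses the response.
3. Make LPS at 0.5 mg/mL in PBS from a single lot, allowing two thaws at most, to keep potency steady.
4. At 11:00 on day 1, inject 2 mg/kg intraperitoneally under red light, and give controls PBS. This is the animals' evening. Dosing early in their light phase yields little leak.
5. At 11:00 on day 2, inject again using day 1 weights. This repeat is what makes the lower dose sufficient. Track weight and humane endpoints throughout, since the mice still become sick.
6. At 11:00 on day 3, inject 100 µL of 100 mg/mL sodium fluorescein under the skin. Evans blue and 3–70 kDa dextrans miss this leak.
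7. After 45 minutes, anesthetize, take serum, and perfuse with cold heparinized PBS to clear dye from the vessels. Dissect, weigh and homogenize each region.
8. Combine tissue supernatant 1:1 with 2% trichloroacetic acid, and treat 1:200 serum likewise. Chill overnight and spin to remove protein.
9. Dilute 1:1 in borate buffer, because acid dims fluorescein, and read against standards.
10. Correct for dilutions and report µL/g as dye per gram of tissue over dye per microliter of serum. This allows for differences in circulating tracer.

When leak is weak, review lights, clocks and aliquots before the dose. Elevated cortical Nos2 and Tnfa suggest that inflammation has persisted. Repeat step 1 for females or any new age, strain or serotype.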